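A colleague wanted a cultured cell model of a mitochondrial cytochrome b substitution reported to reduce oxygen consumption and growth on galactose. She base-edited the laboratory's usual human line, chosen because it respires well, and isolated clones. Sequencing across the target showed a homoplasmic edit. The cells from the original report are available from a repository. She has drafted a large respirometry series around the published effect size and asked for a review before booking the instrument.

A mitochondrial mutation acts alongside all the other variants on its genome, and one that is harmless alone can decide whether any defect appears. In Drosophila, CoI T300I kills at high temperature when CoIII residue 109 is leucine, yet flies with the usual proline are essentially normal. Good respiration in the starting cells and a correct edit therefore do not justify borrowing the published effect size.

The main omission is a comparison of mitochondrial backgrounds. I recommend the following steps.

1. Sequence the whole mtDNA coding region of the original cells and the candidate starting lines. Use the actual cultures, whatever their labels say.
2. If the edited line differs, remake the mutation in the original maternal lineage or the closest match, including any variant known to be required.
3. Preserve that mtDNA. Animals pass it through females, and in culture the equivalent is to fuse enucleated donor cells with cells depleted of mtDNA.
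4. Confirm the edit, the background variants and homoplasmy. Compare mutant and unedited donor mtDNA in one nuclear background.
5. Pilot respiration and galactose growth before booking the series. If the clones look normal, revisit the sequence differences before doubting the report. Keep any healthy mutant clones for comparison.

Should rescue follow the mitochondria into a common nuclear background, a mitochondrial modifier is likely. In flies, it can be mapped by mixing the genomes, selecting recombinants with an enzyme that cuts each parent at a different position, and narrowing the segment shared by rescued mutants. That approach cannot be assumed to work in human cells. Here she should shortlist sequence differences, exclude residual wild-type genomes, and remake the mutation in a line naturally carrying the candidate.

The fly evidence covers one interacting pair and does not show how common such effects are. Her allele may have no partner, or a nuclear one, and the matched comparison will help her find out.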